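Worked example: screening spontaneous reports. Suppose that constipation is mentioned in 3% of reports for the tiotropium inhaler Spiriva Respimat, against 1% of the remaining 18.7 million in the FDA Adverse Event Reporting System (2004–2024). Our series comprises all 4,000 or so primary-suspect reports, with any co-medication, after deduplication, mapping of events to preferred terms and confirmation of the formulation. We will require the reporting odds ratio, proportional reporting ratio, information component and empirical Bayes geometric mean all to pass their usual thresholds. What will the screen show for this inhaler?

The screen will flag constipation as a signal on all four measures.

We have about 120 constipation reports where 40 would be expected. The reporting odds ratio is roughly 3.1 (95% interval 2.6–3.7), with its lower limit well above 1. The proportional reporting ratio is 3.0 with chi-squared near 160, against thresholds of 2 and 4. The information component is about 1.6, with its lower bound comfortably above zero. With so many cases there is little shrinkage, so the empirical Bayes geometric mean should be near 3, and its lower bound of roughly 2.5 clears the required 2.

Could other long-acting antimuscarinics, which also constipate, be supplying the excess? They are normally alternatives to tiotropium, so overlap should be uncommon. Even if a tenth of reports included one, about 21% of those would have to mention constipation to explain the 80 extra cases, which is implausible for a similar inhaled drug.

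The signal fits tiotropium's antimuscarinic effect on gut motility and represents a threefold excess in reporting, rather than a measure of incidence.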